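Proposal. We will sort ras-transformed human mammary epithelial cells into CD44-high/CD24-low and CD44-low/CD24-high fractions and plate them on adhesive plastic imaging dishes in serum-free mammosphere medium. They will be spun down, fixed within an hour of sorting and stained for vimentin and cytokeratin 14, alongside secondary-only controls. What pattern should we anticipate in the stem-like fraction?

Review. Background from the secondary antibodies is a common criticism, but your controls cover it. I also paused at the use of a suspension enrichment medium on an adhesive surface, since selecting for a state is no assurance of maintaining it. Over two weeks, this combination can let stem-like cells produce epithelial CD44-low/CD24-high offspring while the non-stem fraction dies, whereas supplemented medium with 10% serum can maintain both for about a month.

The cause is unknown, but diluting a population with offspring requires time to divide, and your cells are fixed within an hour. They will represent the fractions as sorted.

Go ahead with the medium as written, and expect the stem-like cells to be vimentin-positive and cytokeratin-14-negative. Laboratories' findings with these fractions are mixed, so confirm that expectation from the staining you have already planned.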